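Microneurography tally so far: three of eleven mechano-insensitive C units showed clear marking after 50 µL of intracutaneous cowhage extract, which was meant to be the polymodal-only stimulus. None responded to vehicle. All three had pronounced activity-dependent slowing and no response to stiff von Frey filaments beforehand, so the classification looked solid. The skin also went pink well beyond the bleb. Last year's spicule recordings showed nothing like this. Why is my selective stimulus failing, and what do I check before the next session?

Most likely it is the route: cowhage is nearly flare-free on spicules, but injected extract recruits some mechano-insensitive units. The probable reason is depth, since spicules deposit a minute dose superficially, whereas 50 µL bathes deeper endings in the dermis. Even a minority of these fibres can drive a wide axon reflex, which fits your spreading pinkness, and I would trust your classification.

For a largely polymodal stimulus, return to spicules, or load the extract onto inactivated ones. If you need an injection, seek approval for 50 µL of BAM8-22 at 0.04 mg/mL or β-alanine at 8.9 mg/mL, in synthetic interstitial fluid at pH 7.4. Both excite most mechanosensitive C units and rarely mechano-insensitive ones. Keep BAM8-22 dilute, as it can release mast cell histamine. Before recording again, pilot your choice on skin alone against vehicle and histamine, imaging the flare. Expect only local redness, around 1 cm² or less.

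The extract could also be releasing histamine, or itself contain histamine, serotonin or other irritants that the vehicle lacks. If you need to know, check its pH, osmolality, endotoxin and histamine content. Then, within your approval, compare spicules, extract, tenfold and hundredfold dilutions, and heat-inactivated extract, though dilution may not restore selectivity. Repeat the extract after an H1 antihistamine, with histamine as a positive control. Loss of flare with itch preserved implicates histamine, either released or already present. Flare surviving heat inactivation points to a heat-stable constituent, while heat-sensitive flare that resists the antihistamine favours direct protease action.

In the next recording, test each unit with spicules first, your chosen injection second and histamine last. Also check whether the three responders were histamine-sensitive, if you have those data, and analyse the extract trials separately from the spicule recordings.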